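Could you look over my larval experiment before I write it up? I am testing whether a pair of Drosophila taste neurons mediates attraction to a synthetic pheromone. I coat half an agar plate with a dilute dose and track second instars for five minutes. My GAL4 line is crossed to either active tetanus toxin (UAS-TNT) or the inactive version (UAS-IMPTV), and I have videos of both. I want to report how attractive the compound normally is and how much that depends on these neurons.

You need larvae that express neither toxin. IMPTV cannot cleave synaptobrevin, but expressing it can still weaken attraction, so your present control may understate the normal response.

1. Cross UAS-TNT to a line carrying your driver's empty landing site. Confirm your dose with a dose-response curve in these larvae.
2. Run them alongside fresh IMPTV and TNT larvae in matched backgrounds. Include driver-only larvae to check for GAL4 effects.
3. Score each plate as (time on pheromone − time on control)/total time. Call the non-expressing, IMPTV and TNT means B, I and T.
4. Obtain Tukey confidence intervals for all three differences, with plates as replicates.

Report B as normal attraction. B − T is the total deficit, B − I is the loss without cleavage, and I − T is the further loss from synaptic block, assuming comparable expression. If B > I > T, silencing contributes, but part of the deficit may be nonspecific.

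If you must write now, label your control score as attraction in IMPTV-expressing larvae, and say that normal attraction is unmeasured and may be higher.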